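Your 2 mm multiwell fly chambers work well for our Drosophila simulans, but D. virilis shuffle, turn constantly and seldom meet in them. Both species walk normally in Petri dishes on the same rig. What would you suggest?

I'd give D. virilis more headroom, starting at about 3 mm. They are considerably larger than D. simulans, and a 2 mm ceiling probably presses on their wings or stops them standing properly. Normal walking in Petri dishes points to the chamber, though the dishes are both taller and wider, so it's worth separating the two.

1. Test height first. Raise the lid with a 1 mm spacer cut to match the wells, so flies can't slip between them, and compare 2, 3 and 3.5 mm using about six wells each per sex. Look from the side if you can, to check that females walk with their wings clear. A ceiling that allows walking can still make paths less straight and reduce encounters, so choose a height beyond which straightness and movement in the centre change little. Virilis may need more than 3.5 mm. Too much room lets flies walk on the ceiling and overlap in the image, although a dried Sigmacote coating on glass lids helps.

2. If the gait recovers but the turning persists, widen the wells. Larger flies reach the wall in fewer strides, so scale the diameter by body length, roughly 1.5 times what works for simulans. A Petri dish with its ceiling lowered to 2 mm makes a quick cross-check, since shuffling there implicates height alone. With sloped walls, remember that virilis also lose more usable floor around the edge.

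3. If they walk well but still seldom interact, check their age. D. virilis mature more slowly, so use adults around 10 days old, especially for courtship. Load them by aspirator and allow 10 to 15 minutes to settle.

If you can't modify the plate, use 35 or 60 mm Petri dishes with a flat insert or a layer of 2% agar that leaves at least 3 mm of clearance, and give both species the same floor material.

For the species comparison, express speed and interaction distance in body lengths, and raise the tracker's size limits for virilis. Run some simulans in the larger chambers too, with the same number of flies, because geometry itself changes encounter rates and 2 mm may be affecting them less visibly. The same ceiling can restrict bigger flies more, so confinement could pass for a species or sex difference.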